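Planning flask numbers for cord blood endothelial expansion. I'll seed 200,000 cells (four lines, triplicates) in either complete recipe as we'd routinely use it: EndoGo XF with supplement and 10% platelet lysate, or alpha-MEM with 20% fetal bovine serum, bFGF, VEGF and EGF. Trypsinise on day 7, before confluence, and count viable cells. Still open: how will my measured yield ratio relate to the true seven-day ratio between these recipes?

The measured ratio should track the true seven-day ratio, within counting error and variation between lines. Both arms start with equal numbers and are harvested the same way before confluence, so crowding should not compress the difference, and similar proportional harvest losses cancel.

Could platelet lysate supply any gain in the EndoGo arm? It could, but I'm choosing between complete recipes, and the lysate will be there in routine use. Its contribution is part of the yield I want to measure.

I'll average the triplicates, calculate a ratio for each line, and report the geometric mean of the four. Flask numbers can come from each recipe's yield per flask, allowing for the slowest line.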